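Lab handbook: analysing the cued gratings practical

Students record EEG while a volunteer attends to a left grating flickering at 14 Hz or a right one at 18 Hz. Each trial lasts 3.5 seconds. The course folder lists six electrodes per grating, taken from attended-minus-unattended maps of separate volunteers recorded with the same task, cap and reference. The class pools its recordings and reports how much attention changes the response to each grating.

The listed electrodes come from independent maps of the attention effect itself, so use them as they stand. A list based on response strength could mislead, because attention can act ipsilaterally while the response peaks contralaterally. That would call for a whole-scalp cluster permutation test, but here the effect has already been located under matching conditions.

1. Fix the list before opening the recordings, because adjusting it afterwards biases the estimate.

2. Remove the opening half second, which contains the onset response.

3. Detrend and Fourier transform the last three seconds. Both tags complete whole cycles, which limits leakage.

4. For each condition and electrode, take |mean(F)| of the trials' complex coefficients F at the tag. Averaging first suppresses activity that is not locked to the flicker.

5. Average these amplitudes over the six sites, giving one attended value, A, and one unattended value, U, per volunteer and grating.

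6. Report (A − U)/(A + U), which removes differences in overall signal size. Test it against zero across volunteers at .025, because there are two gratings.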